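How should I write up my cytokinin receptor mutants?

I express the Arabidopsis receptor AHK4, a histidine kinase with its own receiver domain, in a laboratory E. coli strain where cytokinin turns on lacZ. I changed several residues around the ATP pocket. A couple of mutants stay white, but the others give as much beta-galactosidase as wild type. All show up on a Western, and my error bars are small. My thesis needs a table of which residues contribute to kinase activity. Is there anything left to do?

Accepted answer:

Yes, you need to measure autophosphorylation directly, especially for the mutants that look fine. Once enough phosphate flows to induce lacZ fully, additional kinase activity adds no signal. A receptor can therefore lose much of its activity and still match wild type, and plasmid overexpression may make this worse. Your Western establishes abundance, while further replicates would just measure the same ceiling more precisely.

1. Make sure your readings with cytokinin include empty vector as well as wild type.

2. Change the receiver's phosphoaccepting aspartate to alanine in the reference and every variant intended for purification. Otherwise phosphate can move onward and confuse the measurement.

3. Purify these proteins, plus a negative control with alanine at the phosphoaccepting histidine.

4. Follow labeling of the reference over time to find the linear range. Late endpoints can conceal slow enzymes.

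5. Incubate equal amounts with [γ-32P]ATP, sample within that range, and separate by SDS-PAGE. Read label by autoradiography and protein by Coomassie. Do this at least three times.

6. Fit background-subtracted label per protein against time. Relative activity is the mutant slope divided by the reference slope.

7. Pick a cutoff beyond the variation among reference preparations. You could start at 0.5, although that is arbitrary. Withhold judgment wherever the confidence interval includes it.

Put both assays in your table. Low activity marks an important residue, with "masked in vivo" added if lacZ was normal. Normal results in both mean unimportant under these conditions. A white mutant with normal activity needs phosphotransfer, phosphatase and localization tests.

Run weak proteins over a size-exclusion column to look for aggregation. If one works in cells yet seems dead in the tube, suspect purification damage or poor assay sensitivity.

If purification proves impossible, write that the normal-looking mutants suffice for reporter control and that their kinase contribution is undetermined. Lower expression might expose defects, but treat that as unproven and check it with a known weak variant.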